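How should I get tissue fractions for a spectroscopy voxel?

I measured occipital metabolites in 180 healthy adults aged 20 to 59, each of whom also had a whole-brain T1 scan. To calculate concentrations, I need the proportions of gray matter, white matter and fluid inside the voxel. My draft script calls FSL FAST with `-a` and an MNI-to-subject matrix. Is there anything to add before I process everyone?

Change the starting point. That call initializes FAST with MNI priors, which alone can inflate white matter at gray matter's expense. Averaging those outputs into study priors would pass some of the error along.

Instead, segment the whole brains without priors, warp the partial volume maps to a template built for each decade, and average by tissue. Rerun FAST with the age-matched averages (`-A`), their template-to-subject matrix (`-a`), and `-P` so they also inform the final labels. The gain within a spectroscopy voxel is unestablished, so check some held-out scans against manual labels.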